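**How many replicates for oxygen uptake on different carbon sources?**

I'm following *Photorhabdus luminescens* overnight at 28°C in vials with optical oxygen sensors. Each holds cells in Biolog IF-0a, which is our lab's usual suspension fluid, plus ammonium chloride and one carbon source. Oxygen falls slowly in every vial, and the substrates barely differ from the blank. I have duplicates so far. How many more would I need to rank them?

**Best answer:** Switch your suspension fluid to ammonium-free M9 before adding replicates. IF-0a has been reported to inhibit both respiration and growth of *Photorhabdus*, which would flatten an oxygen trace just as it weakens a dye signal. More vials would only measure the suppressed rate more precisely.

The replacement contains 22 mM KH₂PO₄, 12.5 mM Na₂HPO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, adjusted to pH 6.8. Drop the ammonium chloride, which your strain probably cannot assimilate, and supply 0.05% Casamino Acids. For ranking nitrogen sources, you would use 20 mM D-mannose as the supplement instead.

This advice traces to a single laboratory, so verify it. Put equal numbers of cells into each fluid, give both mannose and Casamino Acids, and see whether uptake is slower in IF-0a. Varying only the supplements could make inhibition look like a missing nutrient.

Amino acids are respired too, so find the lowest dose that gives brisk uptake with mannose and little without it. Then run triplicates and rank substrates by uptake above that background.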